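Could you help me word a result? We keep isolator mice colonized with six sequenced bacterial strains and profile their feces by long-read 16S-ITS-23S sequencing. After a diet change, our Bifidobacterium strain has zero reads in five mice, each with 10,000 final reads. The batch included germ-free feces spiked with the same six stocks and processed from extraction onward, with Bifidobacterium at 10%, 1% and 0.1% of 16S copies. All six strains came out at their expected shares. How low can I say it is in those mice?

Read counts come from sampling the molecules that survive extraction, amplification and analysis. A zero among N reads thus gives a 95% ceiling near 3/(N × r), with r being recovery relative to the other organisms. When r is unmeasured, even a genus at 10% can be missed despite turning up in other samples.

Your spiked feces measured recovery for the very strain these mice received, in the same material and batch, and r is close to 1. The ordinary calculation applies.

1. Use each mouse's final read count as N.
2. Calculate 3/10,000, which is 0.03%.
3. Give the limit for each mouse separately, as a share of 16S copies.
4. Write: "Bifidobacterium was not detected in five mice (approximate 95% upper limit, 0.03% of 16S copies each). Spiked controls showed proportional recovery of this strain."

Recovery varies between laboratories, so show the control values and repeat that check if you change strains or kits. These samples need no second assay.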